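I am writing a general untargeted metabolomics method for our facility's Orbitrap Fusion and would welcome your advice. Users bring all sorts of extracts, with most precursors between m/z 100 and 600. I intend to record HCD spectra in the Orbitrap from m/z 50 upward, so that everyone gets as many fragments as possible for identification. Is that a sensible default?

What stands out is a first mass of 50 paired with precursors up to 600. That works on a Q Exactive, but Fusion fragment signals tend to fall away above about five times the start, so compounds beyond 250 lose valuable large ions. Make 85 your default, extending coverage to around 425, and offer a separate scan from 50 for small metabolites. Findings differ across laboratories, so run a heavy standard both ways at identical energy and filling settings. Stronger absolute signals for its large fragments at 85 would confirm the loss.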